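Blotting with antibodies to gp41, a subunit of HIV envelope protein, is intended to identify the bands containing it. For unknown reasons, the antibodies can stain free gp41 yet overlook the probable precursor, which is then misidentified.

Mac-2 staining is intended to count macrophages in arterial plaques. It marks only those bearing galectin-3, whose share falls as disease advances, so older plaques are undercounted. The common pattern is that part of the target goes unseen and is scored as absent.

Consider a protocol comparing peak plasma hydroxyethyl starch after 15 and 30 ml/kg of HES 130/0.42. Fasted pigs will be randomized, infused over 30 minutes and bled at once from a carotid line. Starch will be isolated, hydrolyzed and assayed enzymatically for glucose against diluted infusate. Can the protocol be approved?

This assay also counts a subset. Unsubstituted glucose corresponds to the galectin-bearing cells, and its share falls in circulation, probably because lightly substituted starch is eliminated preferentially. Both peaks would be understated, and not necessarily equally.

The analogies cannot supply the timing. In pigs, substitution completes most of its rise during the infusion, and total-glucose results exceed enzymatic ones by roughly 15–30% from the first sample to four hours. Amend the protocol to run o-toluidine on every hydrolysate and report those values. Check agreement between assays in ice-cold blank plasma, spiked with infusate and processed immediately, and never in the peak sample.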